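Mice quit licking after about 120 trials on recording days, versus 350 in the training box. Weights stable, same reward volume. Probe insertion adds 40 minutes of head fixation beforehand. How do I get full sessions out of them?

The extra 40 minutes of restraint is the likeliest cause, especially if they normally start earning water as soon as they're fixed. Build the wait into training on the recording rig, going from 10 to 40 minutes over about a week, with the lights and handling of a mock insertion. Also shorten the real wait by aligning probes and preparing everything before the mouse goes in, while keeping the slow insertion and about 10 minutes of settling. Keep the spout retracted until the task starts, so they neither fill up nor learn that licking is pointless, then give a few free drops.

Next I'd suspect the rig itself. Weigh 100 rewards from each setup, since identical settings can deliver different volumes, and match spout position and body posture. The third possibility is discomfort or lingering anaesthesia. If you do the craniotomy that morning, move it to the day before, with analgesia.

To separate these, run trained mice without probes, once on the rig with no wait and once in the training box after 40 minutes of fixation. Whichever reproduces the quitting is your cause, and if neither does, look to the surgery or insertion.

If sessions still run short, try 5 to 10% sucrose on recording days and put your essential conditions in the first 120 trials.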